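An inactive signaling mutant can be trapped at the membrane more than an active one. In EGF-stimulated SW48 colon cancer cells, single molecules of dominant-negative KRAS S17N spend more of their time in brief stops than either wild-type or oncogenic KRAS. Using such a mutant as the negative control sets the baseline too high, so you could miss real activation or discard a working assay. Reading its trapping as activity would rank the inactive protein as the most active.

The experiments at risk are those that use transient trapping or immobilization in single-molecule tracking as a readout of activation. Be alert when your inactive control is a dominant negative that works by holding on to its upstream activator.

That grip is the likely explanation here. S17N binds its activators, the exchange factors, more tightly than wild-type does, and after stimulation it gathers next to the exchange factor SOS1. SOS1 is itself trapped about twice as much as BRAF, a downstream partner of active KRAS. Another possibility is that S17N, which binds nucleotide poorly, clusters or sticks to other membrane components regardless of SOS1.

Among wild-type and oncogenic KRAS, trapping does broadly follow activation. A workable low-trapping reference is therefore wild-type protein kept inactive. Starve the cells of serum for 1 hour, and either leave them unstimulated or block the EGF receptor with 100 nM cetuximab, added 12 hours before imaging and kept present throughout. Both give low activity and low trapping, although they are not established as better controls than an inactive mutant.

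The reversed ranking is known for this mutant in this cell line after stimulation. With other proteins, cells or conditions, do not assume either that it holds or that your inactive mutant is a safe control. Results also differ between labs, so check it in your own system.

Track the inactive mutant, wild-type and one active mutant side by side at matched expression, in about 20 serum-starved cells each. Image before and 3.5 minutes after adding 10 nM EGF, or at a suitable time after your own stimulus, and compare the fraction of time spent trapped. If the inactive mutant is trapped clearly more than starved, unstimulated wild-type, use unstimulated or receptor-inhibited wild-type as your reference, and confirm activity with a pull-down for the GTP-bound protein.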